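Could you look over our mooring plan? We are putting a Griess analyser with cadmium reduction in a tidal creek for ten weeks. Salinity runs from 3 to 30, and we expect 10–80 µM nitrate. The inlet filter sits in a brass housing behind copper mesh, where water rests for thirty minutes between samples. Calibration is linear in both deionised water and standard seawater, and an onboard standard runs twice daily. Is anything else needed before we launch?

Replace the brass housing and copper mesh with plastic before you launch. Both release copper, which could remove between a fifth and most of your signal. The probable explanation, not yet directly confirmed, is that creek thiols and chloride stabilise Cu(I), which catalytically decomposes the diazonium intermediate needed for colour.

Your calibrations cannot exclude this, because the effect depends on constituents that clean solutions lack. The onboard standard also misses it if it enters downstream of the inlet.

1. Build the intake from a 0.45 µm polyethersulfone filter, a plastic holder and a plastic guard. Check the nearby frame for copper alloys and copper paint.
2. Schedule filter changes, starting frequently and adjusting to the fouling you find. Add mechanical cleaning if necessary.
3. If you hope to retain any biocidal part, test it in fresh creek water at salinities near 3, 15 and 30. This is the check that matters most. Pass portions of each through the candidate and all-plastic intakes in replicate, including the thirty-minute rest.
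4. Calculate bias (%) = 100 × (candidate/plastic − 1) at each salinity. Reject the part if readings drop by more than replicate scatter explains. Do not substitute a Cu(II) spike, which a cadmium system can tolerate even when the intake is unsuitable.
5. Also challenge any copper part with nitrate in artificial seawater containing 8 mg/L glutathione, again alongside plastic. This thiol mimics the estuarine effect, whereas humic acid is no substitute.
6. Once moored, fill bottles away from the intake just as the analyser samples, covering high and low water. Plot the percentage difference against salinity and look for a shortfall that changes through the tide.

Do not count on repairing the data afterwards. The error generally worsens in saltier water, which defeats a single multiplier, and masking additives remain unproven.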